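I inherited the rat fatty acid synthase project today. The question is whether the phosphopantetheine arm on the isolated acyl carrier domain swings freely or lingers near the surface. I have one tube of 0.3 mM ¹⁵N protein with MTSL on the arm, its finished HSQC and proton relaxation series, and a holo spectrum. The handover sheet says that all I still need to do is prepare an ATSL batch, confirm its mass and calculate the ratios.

A correct mass won't tell me that the arm still moves normally. ATSL might hold it in two long-lived states, splitting the peaks I need most and roughly doubling my ratios. That isn't established for every carrier protein, but reduced MTSL is the closer match, only one hydrogen away. So I'll reduce the existing tube with fivefold ascorbic acid for two hours at 25 °C, recheck the pH, and remeasure once recovery levels off. If the holo overlay shows no doubled peaks, I'll take Γ₂ = R₂(paramagnetic) − R₂(reduced).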